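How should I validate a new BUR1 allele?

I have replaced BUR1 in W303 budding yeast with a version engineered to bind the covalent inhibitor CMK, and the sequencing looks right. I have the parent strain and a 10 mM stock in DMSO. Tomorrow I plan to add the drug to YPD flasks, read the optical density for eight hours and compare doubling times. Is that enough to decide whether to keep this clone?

Best answer: Those doubling times could make you discard a good clone. In liquid, Bur1 inhibition starts wearing off within about one cell cycle, so your fit would mostly describe recovering cells. On agar, the drug can block growth for days, probably because a few cells draw on a large supply.

Add your stock at 1:1,000 to cooled YPD agar for 10 µM CMK, and pour 0.1% DMSO controls. Match the densities of clone and parent, then spot threefold dilutions on both plates, going down to separate colonies. Grow them at 30°C for two to three days. Compare each strain with its own DMSO spots, since the mutations alone may slow growth. Keep the clone if CMK nearly or completely stops it and leaves the parent unaffected.

For biochemical confirmation, blot for Rpb1 linker phosphorylation before and 15 minutes after giving log-phase cells 20 µM CMK. For longer treatments, try redosing both strains every 20–30 minutes. Results are mixed between labs, so check your own timing with samples through 90 minutes.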